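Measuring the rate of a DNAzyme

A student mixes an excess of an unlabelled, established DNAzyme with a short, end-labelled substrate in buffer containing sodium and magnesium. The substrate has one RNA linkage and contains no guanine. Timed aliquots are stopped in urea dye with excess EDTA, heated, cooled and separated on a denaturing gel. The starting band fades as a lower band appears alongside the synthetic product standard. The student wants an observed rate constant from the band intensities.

A lower band can mislead when the labelled strand is rich in guanine. Salt from the reaction may then support a compact fold that persists in urea and carries intact molecules to the product position. Here, however, the only visible strand has no guanine and cannot form such a structure. The enzyme carries no label and contributes no band. The usual reading of the gel applies, and no additional desalting is needed.

Subtract the local background from each band. For every lane, calculate the fraction cleaved as F = P/(P + S), where P is the product intensity and S is the remaining substrate intensity. Taking this ratio corrects for unequal loading.

Plot F against time and fit F(t) = F0 + A(1 − exp(−kt)), where F0 is the initial fraction, A is the amplitude and k is the observed rate constant. Include points late enough to define the plateau, and inspect the residuals for systematic departures. Repeat with independent reactions, and report k with its uncertainty, the temperature, the buffer and the enzyme concentration.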